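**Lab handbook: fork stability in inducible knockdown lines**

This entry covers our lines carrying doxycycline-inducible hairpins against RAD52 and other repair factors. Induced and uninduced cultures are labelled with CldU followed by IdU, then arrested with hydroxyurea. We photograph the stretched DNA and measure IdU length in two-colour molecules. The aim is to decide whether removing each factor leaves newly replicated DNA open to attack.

Always include samples digested with S1 nuclease. A fork that loses just one nascent strand still stains along the other, so ordinary spreads can make it look protected.

1. **Stall labelled cultures in 2 mM hydroxyurea for four hours, with and without 50 µM mirin.** Mirin tests dependence on MRE11. Keep unstalled controls for a baseline, and plate everything twice so that each digest has a mock partner.
2. **Permeabilise attached cells for 5–10 minutes.** Use 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. This admits the enzyme.
3. **Rinse with PBS, then S1 buffer.** The buffer is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6, since S1 needs zinc and acidity.
4. **Add 20 U/mL S1, or buffer alone, for 30 minutes at 37°C.** This is the decisive step, because removing the surviving strand turns invisible loss into a shorter tract.
5. **Rinse with S1 buffer, then 0.1% BSA in PBS.** This clears the enzyme before you scrape, pellet, lyse and spread.
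6. **Compare induced and uninduced cells given the same digestion.** Matching accounts for background cutting. IdU shortening that needs S1 and is prevented by mirin supports degradation.
7. **Identify the exposed strand by non-denaturing IdU staining.** Daughter-strand gaps are also cut by S1. Label nascent DNA for 20 minutes, or parental DNA for 24 hours with a two-hour chase. Degradation should give a mirin-sensitive rise in nascent signal, although brightness does not measure length lost.
8. **Check timing with neutral comets.** Harvest before double-strand breaks appear, since their resection also uncovers nascent DNA.

The fibre evidence is thin and rests on chemical inhibition of RAD52, so establish the effect size for each knockdown.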